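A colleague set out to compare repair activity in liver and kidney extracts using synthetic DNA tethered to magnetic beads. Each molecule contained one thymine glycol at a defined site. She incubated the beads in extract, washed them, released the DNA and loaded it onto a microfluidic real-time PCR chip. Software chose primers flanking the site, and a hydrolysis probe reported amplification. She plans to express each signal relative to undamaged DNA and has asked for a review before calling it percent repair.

The fluorescence in each chamber comes from two sources: repaired strands, and damaged strands that the polymerase managed to copy anyway. Once made, a copy contains no thymine glycol and amplifies normally. Flanking primers can therefore assign several percent repair to an inactive extract. Beads, small chambers and a probe do nothing to prevent this.

Her most useful change is to redesign the primer that anneals to the damaged strand. It should place an A against the lesion and continue for exactly one more nucleotide. Although this looks as if it would carry the enzyme over the obstacle, it typically separates damaged from intact DNA by five or six cycles. She must use non-proofreading Taq, including in any preamplification, which also needs the new primer. Proofreading would leave a separation of only about one cycle.

I would have her proceed in this order:

1. Test endpoints from one base before the lesion to two beyond it on pure damaged and undamaged substrates. One beyond is the favorite, but on evidence from a single sequence context. Retain the best discriminator that still amplifies intact DNA well.
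2. Prevent the partner strand from contributing by blocking its 3′ end and leaving out the second primer's site.
3. Titrate input, starting from 1 attomole to 1 femtomole per reaction and checking what suits the chip.
4. Program ten cycles stepping from 64 to 60 °C and thirty more at 60 °C. If separation remains inadequate, lock only the primer's final base with a locked nucleic acid, at some cost in speed.
5. Add a lesion-free reference amplicon on the same molecule, and carry undamaged beads through the procedure.
6. Compute ΔΔCt as the sample's test-minus-reference Ct difference less the undamaged control's. For near-perfect doubling, f = 2^(−ΔΔCt). Correct this to (f − b)/(1 − b), taking b from damaged beads never exposed to extract.

If known mixtures resolve the expected levels, she can compare the extracts, bearing in mind that repair in tissue chromatin may differ.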